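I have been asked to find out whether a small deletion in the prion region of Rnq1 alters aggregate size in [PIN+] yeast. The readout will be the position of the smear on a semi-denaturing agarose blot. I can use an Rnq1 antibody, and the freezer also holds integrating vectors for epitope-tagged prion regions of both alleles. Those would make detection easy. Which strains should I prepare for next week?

A smear comes from polymers built out of whichever compatible subunits the cell makes. If I express a tagged prion region, I am supplying a new building block as well as a label.

That matters for Sup35. In strong [PSI+] 74-D694 cells, one matching copy of tagged prion domain abolishes the slight enlargement caused by removing residues 98–111. It doesn't hide every mutant, and I can't assume Rnq1 behaves alike. Still, two identical smears from my vectors would leave me unable to call the deletion harmless.

So I need the plain strains first: wild type and deletion, similar Rnq1 levels, one gel, Rnq1 antibody, repeated from separate cultures. My conclusion comes from those.

If I want an epitope later, I'll put it on the whole protein, one construct per allele. That works for the Sup35 deletion, but it adds a copy, so mine must reproduce the untagged result before I trust it. The vectors can stay frozen. I'll streak the two unmodified strains today.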